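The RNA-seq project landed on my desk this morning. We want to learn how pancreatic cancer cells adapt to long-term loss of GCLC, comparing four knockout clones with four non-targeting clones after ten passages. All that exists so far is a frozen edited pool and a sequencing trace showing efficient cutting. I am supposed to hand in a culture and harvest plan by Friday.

Ten passages require clones that last, or I will end up sequencing dying cells and editing escapees. These knockouts are killed primarily by apoptosis, so guarding against ferroptosis would miss most of the loss. I also cannot take it for granted that glutathione ethyl ester replaces what they lack.

From thaw to harvest, I will use 3 mM reduced glutathione, dissolved fresh at 0.92 mg per mL of medium, plus 100 µM β-mercaptoethanol. Dropping the latter would look harmless for four days and cost me nearly every colony. The non-targeting clones get the same medium, so that I do not confuse supplement effects with genotype. I will keep slow growers and confirm GCLC loss by DNA sequence and immunoblot.

Since other groups' findings are mixed, I will deprive spare cultures of both additives for 96 hours before committing to libraries. Q-VD-OPh at 20 µM should save some cells, while 10 µM vitamin E should make no difference. If BODIPY C11 oxidation increases and vitamin E does rescue, ferroptosis protection goes into every flask too.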